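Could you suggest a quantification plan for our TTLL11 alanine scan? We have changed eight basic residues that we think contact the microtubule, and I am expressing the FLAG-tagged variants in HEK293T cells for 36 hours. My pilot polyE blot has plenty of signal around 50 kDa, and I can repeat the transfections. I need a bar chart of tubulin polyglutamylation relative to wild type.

Your chart depends most on identifying β-tubulin correctly. In these cells, TTLL11 also glutamylates an unidentified protein between α and β, and this persists in binding-defective mutants. Measuring everything near 50 kDa, or taking the band just below α, could hide the very defects you are seeking. Neither empty vector nor dead enzyme corrects for it, because active TTLL11 generates the signal.

1. Transfect your variants alongside wild type, empty vector, catalytically dead E441G and binding-defective I594W.
2. Prepare a 10% gel using 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a tubulin-separating grade, such as Sigma L5750.
3. Load an amount within the linear range of a wild-type dilution series. Run in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially trying 150 V for 80 minutes.
4. Blot with polyE, since GT335 misses this activity in these cells. Locate α and β with their own antibodies, ideally in another channel on that membrane.
5. Box α, the middle band and β individually. If they merge, load less or run longer.
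6. Check that I594W loses tubulin signal but keeps the middle band. If it scores like wild type, revisit your boxes.
7. Score β, as the largely tyrosinated α is a poor substrate. Coexpress VASH2/SVBP if you also want a stronger α signal.
8. Define R as β polyE divided by total tubulin, and plot (R_variant − R_empty)/(R_wild-type − R_empty) for samples with comparable FLAG levels. Plot the middle band separately.

A variant that loses only tubulin signal probably recognises microtubules poorly, while loss of all three bands points to catalysis, folding or expression. The middle band has only been seen qualitatively under overexpression, so judge its size from your own membrane, and confirm key variants with purified enzyme and microtubules.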